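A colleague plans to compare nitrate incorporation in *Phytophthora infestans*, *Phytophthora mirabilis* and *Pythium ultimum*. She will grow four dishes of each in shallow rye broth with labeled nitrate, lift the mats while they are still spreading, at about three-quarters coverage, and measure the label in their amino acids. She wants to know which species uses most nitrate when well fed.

Her harvest is too late. These mats consume about half the broth's free amino acids by 20% coverage and nearly all by 80%, yet keep growing. Both *Phytophthora* species incorporate much more nitrate in older, depleted cultures, while *Py. ultimum* changes little, so her ranking could mislead.

She should harvest each species near 20% coverage, deproteinize broth from every dish, and measure its free amino acids against uninoculated broth. There is no established cutoff, but she can start by keeping cultures with 40–70% remaining and discarding those below that.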